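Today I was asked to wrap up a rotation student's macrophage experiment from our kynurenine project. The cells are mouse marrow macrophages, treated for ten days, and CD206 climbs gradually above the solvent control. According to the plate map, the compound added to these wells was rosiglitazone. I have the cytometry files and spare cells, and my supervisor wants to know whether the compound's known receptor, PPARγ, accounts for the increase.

Had these wells received kynurenine, I would suspect its product quinolinate, thought to reach PPARγ through NMDA receptors and Foxo1 loss. I would then inhibit conversion and try rescuing with quinolinate before assigning a receptor. But rosiglitazone binds PPARγ as supplied and is no quinolinate precursor, so I can test the receptor straight away. I will compare drug and solvent with and without the antagonist GW9662, confirm with verified Pparg knockdown, and check viability. Losing the CD206 increase both ways would support the expected answer.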